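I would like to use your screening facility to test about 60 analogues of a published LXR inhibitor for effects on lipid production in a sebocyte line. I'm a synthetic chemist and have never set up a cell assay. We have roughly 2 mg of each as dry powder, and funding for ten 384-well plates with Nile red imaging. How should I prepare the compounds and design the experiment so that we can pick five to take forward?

I'd use two plates to establish the assay, four to screen and two to confirm, keeping two spare. Ask the facility to handle the cell culture and dispensing.

1. Check purity by LC-MS, then dissolve about 1 mg of each, accurately weighed, to 10 mM in dry DMSO (200 µL at molecular weight 500). Aliquot, freeze at −20 °C and keep the remaining powder. Include the parent.
2. Use the pilots to choose cell density, duration (try 48 and 72 hours) and stimulation, starting with 0.1 to 1 µM T0901317, an LXR agonist. Proceed once the parent reproducibly lowers lipid, ideally with Z′, a measure of control separation, near 0.5.
3. Screen eight threefold dilutions from 10 µM, shifting down if the parent is very potent. That takes two plates, repeated on another day.
4. Keep DMSO constant, at 0.2% or less, avoid the outer wells, and put unstimulated, stimulated and parent controls on every plate.
5. Measure neutral lipid droplets per cell in Nile red's green/yellow channel, counting Hoechst-stained nuclei. Discount concentrations that lose over 20% of cells.
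6. Retest the best twelve in triplicate, with unstained wells to catch compound fluorescence. Also run them and the parent without T0901317, using a spare plate. Close analogues of an LXR inhibitor can be partial agonists, which look inhibitory when competing with T0901317 but may raise lipid alone. Set aside any that do so in your sebocytes.

Choose five on potency, maximum inhibition, toxicity margin and solubility, keeping some structural variety. Reduced SREBF1 and FASN expression by qPCR would then support an LXR mechanism.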